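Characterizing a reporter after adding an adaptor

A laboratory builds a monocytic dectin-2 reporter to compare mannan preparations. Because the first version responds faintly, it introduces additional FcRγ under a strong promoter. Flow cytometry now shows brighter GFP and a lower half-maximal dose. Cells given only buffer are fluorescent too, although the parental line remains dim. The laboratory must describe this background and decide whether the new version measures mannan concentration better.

A well without added ligand still contains glycans. Dectin-2 binds mammalian high-mannose structures, and abundant FcRγ can turn this weak recognition into visible output. The working hypothesis should therefore be that the culture stimulates itself. Treating buffer wells as resting exaggerates ligand-independent activity.

1. Measure parental, receptor-only, adaptor-only and double-expressing cells. This establishes receptor dependence, though not binding. Equally bright parental cells would point to another cause.
2. Culture the double expressers in ordinary medium, 25 mM mannose or 25 mM galactose. Mannose occupies the receptor without clustering it, and galactose is the nonbinding control.
3. Continue for about 48 hours, then perform a 16-hour mock stimulation and read GFP. The long exposure is essential, because stored GFP can conceal successful competition.
4. Confirm that mannose spares an unrelated pathway, such as dectin-1, since it can alter metabolism.

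A mannose-specific decrease is reported as likely self-recognition. Any remainder may represent incomplete competition, persistent GFP or spontaneous signaling. The test cannot separate glycans on the same cell, on neighbors or in serum. Support comes from a single engineered line, and other lectins require fresh testing.

Dose discrimination must be assessed separately, since it can deteriorate even as brightness rises and EC50 falls.

5. For each version, record about 100,000 cells across nine or ten doses from zero to saturation.
6. Bin fluorescence and calculate I = H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. The maximum over dose probabilities is the channel capacity.
7. Sparse bins inflate capacity, so resample at several sizes N, regress capacity on 1/N and use the intercept. Select a bin count at which estimates plateau and shuffled data yield almost zero bits.
8. Explain any difference using signal power, the variance of per-dose means, and noise power, the mean of per-dose variances.

The version with higher capacity distinguishes concentrations better, even if it is dimmer.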